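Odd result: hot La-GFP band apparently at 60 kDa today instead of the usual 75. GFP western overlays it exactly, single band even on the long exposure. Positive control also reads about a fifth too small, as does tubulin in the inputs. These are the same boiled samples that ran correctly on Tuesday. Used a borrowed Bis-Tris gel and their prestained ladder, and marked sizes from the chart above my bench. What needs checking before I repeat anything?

Check the ladder's identity and its chart first, because you've almost certainly assigned the wrong sizes to the markers. La-GFP, the positive control and tubulin all read about a fifth too small, and the same samples ran correctly on Tuesday. Degradation wouldn't shrink three proteins in proportion and leave a single clean band.

I'd go through these in order:

- Find out exactly which ladder you borrowed. The chart above your bench may describe a different product, and similar color patterns can stand for different sizes.
- Get the manufacturer's chart for that ladder on Bis-Tris gels in the buffer you used, MOPS or MES. The dyes make prestained markers migrate differently between gel systems, so even the right product's Tris-glycine values can be well off.
- Recount the bands from a colored reference band. If a small marker ran off, or the top ones bunched together or transferred poorly, every label could be out by one position.

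Then relabel the image you already have. If tubulin comes back to about 50 to 55 kDa and the positive control reads correctly, La-GFP should land near 75, and there is nothing to repeat. The exact overlay of the radioactivity and the GFP western already supports the band being your protein.

If the numbers still disagree, or nobody can identify the ladder, run it beside your own ladder and a little nonradioactive input on the same kind of gel, then blot for tubulin. Add an unstained standard if you have one, since it gives more reliable sizes and shows up with Ponceau. That settles it without another IP or labeling reaction.

If you're cutting this membrane for libraries, position the cut relative to the La-GFP band itself, and use the corrected markers to judge how far above it to go. Write the ladder, gel type and running buffer on the scan so that it can be compared with Tuesday's later.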